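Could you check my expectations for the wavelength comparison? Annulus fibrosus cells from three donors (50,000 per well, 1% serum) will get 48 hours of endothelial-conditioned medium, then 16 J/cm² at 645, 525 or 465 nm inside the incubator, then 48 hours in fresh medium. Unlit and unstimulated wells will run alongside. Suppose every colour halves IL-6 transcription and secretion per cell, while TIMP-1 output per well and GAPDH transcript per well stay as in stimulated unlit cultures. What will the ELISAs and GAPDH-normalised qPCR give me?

You should get about half as much IL-6 by ELISA at all three wavelengths, unchanged TIMP-1, and a GAPDH-normalised IL-6 expression of about 0.5, all relative to the stimulated unlit wells.

My first thought is whether the light could be harming the cells, particularly at 465 nm, where flavins absorb and can generate reactive oxygen species. Losing half the cells would also halve the IL-6 in a well. But that should drag down TIMP-1 output and total GAPDH transcript too, and you have both holding steady. The survivors would have to raise two unrelated outputs by just enough to hide the loss, and do it at every colour. That is implausible, so toxicity doesn't account for this result.

For the ELISAs, then, you have essentially the same number of cells, each secreting half as much IL-6 into fresh medium over the same 48 hours. With equal volumes, the concentration halves, while TIMP-1 stays at about 100% of control.

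For the qPCR, GAPDH gives you a stable denominator. Halved transcription, with ordinary message turnover, leaves about half the IL-6 mRNA by harvest. Its Ct should come roughly one cycle later, giving a ΔΔCt of about +1. The unstimulated wells will show how far that takes the cells back towards baseline.

Apart from donor and assay scatter, red, green and blue will look alike, each lowering IL-6 while sparing TIMP-1.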